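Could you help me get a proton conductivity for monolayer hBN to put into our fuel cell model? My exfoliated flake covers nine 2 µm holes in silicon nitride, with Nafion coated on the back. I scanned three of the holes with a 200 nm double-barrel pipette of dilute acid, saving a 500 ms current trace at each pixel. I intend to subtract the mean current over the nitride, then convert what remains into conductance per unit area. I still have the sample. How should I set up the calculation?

Fix the background first, because your conductivity inherits any error in it. Some pixels over nitride may carry real proton current. A wrinkle leaves a cavity under the hBN, and if it reaches a Nafion-backed hole, protons can cross the crystal and follow it there, probably through trapped water. Averaging those pixels into the background would make your conductivity too low.

1. Confirm that the scanned region is monolayer, that bare Nafion gives far larger currents, and that thick hBN gives none.
2. Take atomic force microscopy height and adhesion maps now, since coating creates wrinkles. Look for ridges a few nanometres high and tens of nanometres wide. Cover all nine holes, because an unscanned one could feed a wrinkle in your map.
3. Average the last 100 ms of each trace. Use the current between the barrels to check that active and inactive pixels wetted alike.
4. Overlay current on morphology and trace each active line on the nitride. It will look about as wide as the meniscus. A line following a ridge to a hole supports channel transport. Investigate unconnected activity for leakage or damage.
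5. Take the blank only from flat supported hBN, away from wrinkles and rims. Expect the noise floor, around 10 fA.
6. Histogram log current separately for flat supported areas, supported wrinkles, and the wrinkled, rim and featureless areas over holes.
7. For each class over the holes, calculate G = (I − I_blank)/(V × A), where V is the driving voltage and A is the meniscus footprint. This is an apparent conductance per area at that voltage. Use the featureless class for flat hBN, and report wrinkles and rims separately, since they can be more active without being defective.

Conduction along supported wrinkles has rarely been observed, and its range and typical size are unknown. Let your overlay decide whether you have any.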